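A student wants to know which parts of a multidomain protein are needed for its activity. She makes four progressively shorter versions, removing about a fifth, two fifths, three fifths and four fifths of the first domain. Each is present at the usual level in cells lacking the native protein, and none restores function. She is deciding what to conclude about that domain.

She should delete the first domain completely and test what remains before drawing a conclusion.

**Why might removing more succeed where removing less failed?**

Part of a domain can be more harmful than its absence. It may misfold, send the protein to the wrong place or block the other domains, all at normal protein levels. Her four constructs could share that defect, so they are not four independent confirmations.

**How should she run the test?**

She should locate the domain's end from structure or conservation, cut at several positions around it, and also express the domain alone. She should then plot activity, as a percentage of wild type, against cut position. The assay must resolve weak function from a null control, and any rebound needs confirming in separate isolates.

**What would each outcome mean?**

An active remainder shows that the domain is unnecessary under these conditions, though it may contribute to full activity. Inactive remainders that accumulate and still bind a partner support a requirement. How often function returns is not well known, so she has to check directly.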